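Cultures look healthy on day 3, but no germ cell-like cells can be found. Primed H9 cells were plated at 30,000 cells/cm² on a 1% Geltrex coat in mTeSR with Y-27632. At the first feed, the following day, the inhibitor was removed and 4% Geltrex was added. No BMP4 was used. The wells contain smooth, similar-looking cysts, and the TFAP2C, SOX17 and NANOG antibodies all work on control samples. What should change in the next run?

The telling detail is that the 4% Geltrex went in when the inhibitor came out. Combining those steps delays the overlay by a day, which favours columnar epiblast-like cysts or squamous amniotic tissue with no germ cell-like cells. Adjusting density or adding a gel bed will not correct it. Start again, and separate the two steps.

1. Coat and plate as before, writing down the time.
2. Two hours later, gently change to mTeSR containing 4% (v/v) Geltrex, mixed cold, and 10 µM Y-27632.
3. Twenty-four hours after plating, replace this with overlay lacking Y-27632, and renew it every day.
4. On day 3, divide the number of cells carrying all three markers by the total cell count.

Expect a few percent, with roughly two thirds of colonies forming irregular, mixed cysts. A spare well fixed at 24 hours should already contain ISL1-positive amnion-like cells. If uniform cysts persist, verify the Geltrex concentration. The best interval is not precisely known, so test 2, 12 and 24 hours with your matrix lot.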